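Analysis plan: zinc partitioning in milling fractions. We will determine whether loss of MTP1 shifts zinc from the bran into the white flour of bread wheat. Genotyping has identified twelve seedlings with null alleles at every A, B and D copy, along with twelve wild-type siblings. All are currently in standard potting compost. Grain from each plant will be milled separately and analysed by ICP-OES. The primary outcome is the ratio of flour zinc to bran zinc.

Grain production must be secured first, because ordinary compost supplies enough zinc to sterilise both anthers and carpels in these knockouts. Even soil with half as much gives no selfed seed.

We will therefore wash all compost from the roots of both genotypes now, transplant into 1:1 sand and perlite, and give complete feed containing only 0.005 µM ZnSO₄ three times weekly until maturity. Evidence for this rescue is limited, so we will confirm that pollen blackens with iodine just before anthesis. Log ratios will be compared with plants as replicates, and conclusions restricted to low zinc supply.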